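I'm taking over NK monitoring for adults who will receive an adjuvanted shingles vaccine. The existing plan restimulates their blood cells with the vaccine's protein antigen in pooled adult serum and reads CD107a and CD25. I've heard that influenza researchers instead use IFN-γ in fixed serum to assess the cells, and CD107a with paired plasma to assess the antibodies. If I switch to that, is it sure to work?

No, it isn't established for this vaccine, and even influenza results differ across labs. With unadjuvanted seasonal flu vaccine, pooled serum supports antigen-induced CD107a and CD25 beforehand, and neither moves much afterward in fixed serum. That's reason to check here.

I'll test several donors in intact and IgG-depleted serum, confirming removal by ELISA, to see whether IgG supports those markers. Then my first try will be IFN-γ across visits in one serum lot, split by cytomegalovirus status, plus CD107a with paired plasma on identical baseline cells. I'll choose the endpoints from that pilot.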